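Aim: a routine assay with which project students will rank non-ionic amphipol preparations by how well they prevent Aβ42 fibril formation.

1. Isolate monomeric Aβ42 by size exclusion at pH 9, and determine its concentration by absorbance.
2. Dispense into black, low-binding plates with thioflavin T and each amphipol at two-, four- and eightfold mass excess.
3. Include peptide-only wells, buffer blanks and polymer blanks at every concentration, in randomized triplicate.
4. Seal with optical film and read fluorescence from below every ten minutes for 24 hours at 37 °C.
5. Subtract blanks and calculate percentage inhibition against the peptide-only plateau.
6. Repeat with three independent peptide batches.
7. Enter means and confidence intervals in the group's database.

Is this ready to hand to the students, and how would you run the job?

The ranking depends on thioflavin T fluorescence reporting the same amount of fibril whichever polymer is present. Several possible disturbances are already covered. Size exclusion removes seeds, and alkaline isolation keeps the peptide monomeric during handling, provided all wells end up in the same assay buffer. Sealing limits evaporation, low-binding plates limit adsorption, and polymer blanks reveal any fluorescence from dye entering the amphipols' hydrophobic cores.

Those blanks contain no fibrils, however, so they cannot show whether a polymer reduces the signal that fibrils produce. Amphipols are designed to coat hydrophobic surfaces and could cover the grooves where the dye binds. They could also sequester dye or favour fibrils that stain weakly. Each effect would give a reproducible, dose-dependent fall in fluorescence with clean blanks. Neutral polymers should attract the cationic dye less than anionic ones would, but their hydrophobic binding remains, which matters at up to eightfold mass excess. Reading from below adds a related risk, since fibrils kept in suspension may register differently from settled ones.

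The endpoint is a smaller concern. A polymer that merely delays aggregation could look protective at 24 hours, but the full curves will expose late rises, and protection over a stated period is a reasonable ranking criterion. The more serious danger is that the database records the best signal suppressor as the best inhibitor.

I would hold the handover for two checks on each preparation. First, add polymer at the assay concentrations to preformed fibrils with dye and read promptly against a buffer addition, since a rapid drop suggests interference. Second, examine the 24-hour samples from the highest dose by negative-stain electron microscopy beside peptide-only samples, looking for abundant fibrils in apparently inhibited wells. Preparations that pass both can be ranked as planned, while the others should be recorded as unrankable by this assay. I am confident that the present controls leave this gap, though unsure how many of these polymers will prove to interfere.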